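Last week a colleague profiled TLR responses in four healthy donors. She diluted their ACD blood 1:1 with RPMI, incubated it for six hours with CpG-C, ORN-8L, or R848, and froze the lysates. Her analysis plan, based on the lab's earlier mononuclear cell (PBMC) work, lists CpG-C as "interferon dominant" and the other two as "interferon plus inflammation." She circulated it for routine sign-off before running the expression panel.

Her expectations come from PBMCs, but her samples are citrated whole blood, and two of her agonists are oligonucleotides. Under these conditions, CpG-C and ORN-8L should both be listed as mainly IL-1/NF-κB, with weak or absent interferon. The R848 entry can stand, because that small molecule, like R837, induces interferon in this preparation. Sharing TLR8 does not make ORN-8L and R848 interchangeable. As written, the plan could lead her to call two good reagents failures.

She should report separately the percentages of inflammatory genes (IL1B, IL1A, IL6, TNF, CCL3, NFKBIA) and interferon genes (IFIT1, ISG15, MX1, RSAD2) that at least double over the donor's unstimulated sample. The stocks also need an endotoxin test before she attributes inflammation to them.

Support for this prediction is limited, reports from other groups are mixed, and the mechanism is unknown. At the next draw she should therefore titrate both oligonucleotides in paired blood and PBMCs, with R848 and IFN-α controls. If those controls work in blood and the oligonucleotides induce interferon only in PBMCs, the matrix is the likely explanation.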